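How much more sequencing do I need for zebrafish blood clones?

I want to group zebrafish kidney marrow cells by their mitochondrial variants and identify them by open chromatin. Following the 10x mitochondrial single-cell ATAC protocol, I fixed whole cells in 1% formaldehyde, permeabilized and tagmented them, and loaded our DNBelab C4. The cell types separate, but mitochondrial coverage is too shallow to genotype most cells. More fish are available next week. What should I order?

Best answer: Before ordering reads, prepare fresh cells with methanol. Formaldehyde carries over poorly from 10x to C4, possibly because its protein–DNA crosslinks hinder PCR inside the droplets. Methanol makes no crosslinks. It can lift the mitochondrial share from under a fifth of fragments to half or more, and it tends to improve transcription start site (TSS) enrichment too. Resequencing your library would leave its poor share unchanged.

Put washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Spin at 300 × g for 5 minutes at 4°C, resuspend gently in 1 mL of cold PBS, and spin again. Permeabilize for 10 minutes on ice in ATAC lysis buffer with 0.1% NP-40 as its only detergent. Wash three times without detergent, count, and tagment.

The evidence is limited and comes from mammalian cells, so split one marrow suspension between the two fixatives. Compare mitochondrial share and TSS enrichment at equal depth, and check that you retain several thousand unique nuclear fragments per cell.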